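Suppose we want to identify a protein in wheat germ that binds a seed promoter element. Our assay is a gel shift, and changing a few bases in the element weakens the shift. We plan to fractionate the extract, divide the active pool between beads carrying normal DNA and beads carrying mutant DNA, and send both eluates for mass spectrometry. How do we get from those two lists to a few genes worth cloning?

Before you subtract one list from the other, find out whether your factor is in the control. Put the mutant eluate in a gel shift. Mutant beads can catch a little of a specific factor, and then striking out every shared protein may strike out your answer. Nor can you count on the factor standing out unaided, since even fractionated extract can give an enormous list.

One way to keep it out of the control is to cross the beads. Adjust your pool to 0.15 M KCl, add poly(dI-dC) to 15 µg/mL, and halve it. The experimental half meets mutant beads first, and the control half meets wild-type beads. Allow about 60 µL of beads per 6 mL, loading 1 mL at a time for an hour each. Save the supernatants. The experimental one still holds most of its factor, while the control has lost much of its share.

Now put the experimental supernatant on fresh wild-type beads and the control supernatant on fresh mutant beads, about 33 µL each. Wash with rising salt, elute at 1 M KCl, and check that the wild-type eluate shifts the probe while the control barely does. Then subtract, and rank what remains by spectral count. Test the leaders mixed as well as alone, because a complex may need every subunit to bind. Confirm with competitor oligonucleotides and a supershift of the native band.

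This works for the fly factor Elba, but whether it will do better than one pass with our wheat germ is something we have to find out. So we begin small, with equal bead volumes in both rounds, and elute the first beads too, as they are the single pass. All four eluates go on a gel shift and a silver stain. If crossing cuts background or control activity and keeps most wild-type activity, we scale it up. Otherwise, we use one pass.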